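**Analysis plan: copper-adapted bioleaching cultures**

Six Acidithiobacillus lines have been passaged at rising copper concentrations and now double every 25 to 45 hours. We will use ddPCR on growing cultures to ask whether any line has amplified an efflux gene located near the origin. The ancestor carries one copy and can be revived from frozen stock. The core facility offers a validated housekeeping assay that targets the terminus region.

We will score efflux/neighbor, using λ = −ln(negative/total droplets) for each and a single-copy neighbor within 10 kb, outside the candidate amplified segment. Unfinished replication alone can put origin genes roughly 50% above the terminus, even at these doubling times, because forks may also be slow. That bias will be measured as neighbor/terminus in every line and the stage-matched ancestor, with no fork speed assumed. Lines reproducibly above the ancestor's efflux/neighbor range will be sequenced, as will those with unusually high neighbor/terminus, in case amplification includes both genes.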